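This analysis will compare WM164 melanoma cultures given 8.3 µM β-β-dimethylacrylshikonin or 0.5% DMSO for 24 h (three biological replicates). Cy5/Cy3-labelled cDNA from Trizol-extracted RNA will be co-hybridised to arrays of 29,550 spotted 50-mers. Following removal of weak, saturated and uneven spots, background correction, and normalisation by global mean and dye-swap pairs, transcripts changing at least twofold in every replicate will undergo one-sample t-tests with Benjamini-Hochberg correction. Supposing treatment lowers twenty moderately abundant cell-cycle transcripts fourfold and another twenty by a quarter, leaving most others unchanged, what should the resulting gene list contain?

Let's put both effects on a log2 scale. A fourfold fall is −2, a fall by a quarter is −0.42, and our filter sits at −1.

What differs between channels besides treatment? The dyes do, but their bias reverses relative to treatment when we swap them, so it largely cancels. Global normalisation would mislead if much of the transcriptome shifted, but forty changes among thousands of usable spots move the mean by roughly 0.01 log units or less. We would need about 0.6 in every replicate to admit a weak responder.

Background and cross-hybridisation do not cancel, and they compress ratios. For moderately abundant transcripts, though, fourfold might become roughly threefold, which still passes.

Can three replicates survive correction? With a rough standard deviation of 0.3, we get t near 11 and p near 0.007. Since we correct across only the twenty or so filtered transcripts, that passes comfortably, although selecting on fold change means the adjusted values are not a strict false discovery guarantee.

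We should therefore see all or nearly all twenty fourfold-reduced transcripts, with few or no false entries. The twenty reduced by a quarter will be absent because they fall short of the twofold filter.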